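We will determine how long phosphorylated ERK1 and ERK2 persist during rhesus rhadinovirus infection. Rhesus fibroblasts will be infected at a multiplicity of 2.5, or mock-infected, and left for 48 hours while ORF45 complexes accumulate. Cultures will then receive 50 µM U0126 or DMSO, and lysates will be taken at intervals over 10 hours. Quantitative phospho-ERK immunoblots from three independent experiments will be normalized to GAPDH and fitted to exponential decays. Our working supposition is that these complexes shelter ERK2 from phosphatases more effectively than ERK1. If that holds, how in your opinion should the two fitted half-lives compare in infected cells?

U0126 inhibits MEK and so stops new ERK phosphorylation. The subsequent fall in each band mainly reports how quickly phosphatases act on the existing pool. ERK1 and ERK2 resolve at about 44 and 42 kDa, allowing both decays to be measured in the same lanes, with DMSO cultures showing any drift without inhibition.

One consideration is whether U0126 could deplete ORF45 itself, since blocking ERK before infection suppresses viral protein production. Here, however, the drug arrives after 48 hours, when the complexes have already accumulated. Reducing further synthesis does not remove that pool, which would have to turn over quickly to affect the measurement much. Even some loss over 10 hours would mostly shorten the life of the better-protected isoform, narrowing the difference without reversing it. To erase the difference, protection would have to vanish about as fast as free ERK is dephosphorylated, typically within minutes to tens of minutes, which is implausible from reduced synthesis alone. The design therefore suits the comparison.

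In mock-infected cells, both phosphorylated isoforms should disappear rapidly and at similar rates. If the supposition holds, infected cells should give a clearly longer fitted half-life for phospho-ERK2 than for phospho-ERK1. Phospho-ERK1 should decay closer to the mock rate, while phospho-ERK2 persists into the later samples, with the size of the gap depending on how much better it is sheltered.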